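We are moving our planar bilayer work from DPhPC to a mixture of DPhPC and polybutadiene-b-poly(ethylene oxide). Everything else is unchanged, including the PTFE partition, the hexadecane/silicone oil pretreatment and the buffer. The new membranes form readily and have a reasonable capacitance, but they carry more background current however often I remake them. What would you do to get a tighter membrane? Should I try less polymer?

You carried a silicone-containing pretreatment over from your lipid protocol, and I would change that first. It works for DPhPC alone, yet hybrids of this kind are reported to leak with it and to seal on plain hexadecane. Each remade membrane rests on the same residual oil, so repeated failures do not show that the polymer is at fault.

Keep your blend, replace the partition, and use a chamber free of silicone. Put a drop of 4% v/v hexadecane in pentane on the opening and give it roughly two minutes to evaporate. Form the membrane, rest it for five to ten minutes, and recheck capacitance. Subtract the zero-voltage current from the steady current at 100 mV. Aim for under 10 pA, which corresponds to 0.1 nS.

The mechanism is unknown, and the observation may not extend to every polymer length, ratio or buffer. Confirm it by making several independent lipid and hybrid membranes with each pretreatment. If only hybrids exposed to silicone oil leak, adopt hexadecane for both the blend and its controls.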